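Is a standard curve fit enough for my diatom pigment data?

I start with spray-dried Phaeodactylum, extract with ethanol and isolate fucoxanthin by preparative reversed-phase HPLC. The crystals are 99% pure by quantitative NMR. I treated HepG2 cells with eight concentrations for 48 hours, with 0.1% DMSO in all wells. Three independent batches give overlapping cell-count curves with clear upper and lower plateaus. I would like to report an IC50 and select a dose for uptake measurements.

Yes, the usual fit is appropriate. The starting powder would be a concern if you were dosing a crude homogenate, where dried growth-medium residues accompany the cell contents and can inflate toxicity. In that case you would wash the intact biomass in isotonic medium first. You are dosing chromatographically isolated crystals of established purity, and those residues were left behind during isolation. An extra biomass wash would add nothing here.

Normalise counts to the DMSO control on each plate. Fit a four-parameter logistic curve against log concentration for each independent experiment, and inspect the residuals. Average the log IC50 values, calculate their confidence interval, and convert back to concentration. State the cell line, exposure time and serum level, and say whether your IC50 is the midpoint between plateaus or 50% of control.

For uptake work, take about half the highest concentration that leaves counts and morphology unchanged, then verify viability under those conditions. Protect the stocks from light. Since fewer cells can reflect either slower division or death, describe your endpoint as a reduction in cell number.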